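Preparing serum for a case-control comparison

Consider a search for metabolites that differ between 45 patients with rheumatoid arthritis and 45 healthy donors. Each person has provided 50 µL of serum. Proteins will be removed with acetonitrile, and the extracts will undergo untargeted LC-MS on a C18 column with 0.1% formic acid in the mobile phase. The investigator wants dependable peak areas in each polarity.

The customary procedure adds acetonitrile straight to serum, which clears protein well but can yield faint, scattered peaks. The suspected cause is loss of metabolites still attached to that protein. Acid in the mobile phase, or added to the final extract, arrives after the pellet has gone.

Instead, make the serum itself 1% in formic acid, since lower concentrations do not give the full benefit.

1. Add 5.6 µL of 10% aqueous formic acid to 50 µL of serum, and treat blanks and pools likewise.
2. Vortex for 30 seconds and place on ice, keeping contact brief and equal.
3. Add 220 µL of cold acetonitrile and vortex again.
4. After 30 minutes of chilling, spin for 15 minutes at 16,000 × g and 4 °C, and keep the supernatant.

Expect larger peaks in either polarity and closer replicates mostly in positive mode. Because gains may vary between laboratories, begin with five or more pooled replicates per preparation. Adopt the acid step if intensity increases, key analytes persist, and more features vary by under 30% and under 5%. A slightly smaller feature count is no reason to reject it.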